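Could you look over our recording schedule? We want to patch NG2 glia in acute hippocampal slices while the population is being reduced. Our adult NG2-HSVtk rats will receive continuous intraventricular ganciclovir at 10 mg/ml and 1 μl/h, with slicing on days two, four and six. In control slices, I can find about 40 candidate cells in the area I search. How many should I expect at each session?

Move your recordings into the first 24 hours, because all three planned sessions will probably offer almost nothing to patch.

A schedule spread over six days would suit cells that kept dividing at their low resting rate. These glia, however, enter the cell cycle when nearby ones disappear. Under uninterrupted ganciclovir, that repair response seems to make nearly all of them killable within two days.

1. Confirm delivery of 240 μg daily, calculated as 10 mg/ml × 1 μl/h × 24.

2. Scale your control count by expected survival. A loss of roughly 85% at one day leaves 40 × 0.15 = 6 candidates. A loss exceeding 99% at two days leaves most search areas empty.

3. Pilot slicing at 8, 16 and 24 hours. Early depletion is variable and reports from different labs conflict, so establish your own timing.

4. Fix neighboring slices and count cells with both NG2 and Olig2, keeping hemispheres separate.

Interpret the recordings cautiously, since inflammation can begin within a day and heavy neuronal loss can follow by the second.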